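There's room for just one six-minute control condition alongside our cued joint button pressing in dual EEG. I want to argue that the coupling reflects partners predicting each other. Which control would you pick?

I'd use a replay control: both people do the same task at the same time, but each plays against recorded press times. This keeps the cues, movements and effort to coordinate, while removing the chance to predict the person beside them. Rest would change all of those at once.

Keep the seating, cue jitter and feedback identical, screen their hands and mask the clicks. Use press sequences from pilot pairs, chosen to give similar reaction times and win rates. Leave the switch unannounced, with ethics approval, and ask afterwards whether they noticed. At six seconds per trial you'll get 60 trials, ideally as three two-minute blocks interleaved with live play and counterbalanced across pairs.

Pilot the behaviour first, because if people simply react to the cue, a recording will serve as well as a partner. Each person's next press should shift towards their real partner's last one during live play, and towards the recording during replay. If they hardly adjust and win by reacting quickly, as the usual (RT1 + RT2)/8 margin allows, narrow it smoothly for fast presses and tell them only that responding fast makes the task harder. This may not stop the racing, so check again. If they still hardly adjust, have them press together roughly one to two seconds after the cue, so they must agree on the timing.

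Make live versus replay your main contrast, with the band and electrodes chosen in advance and trial counts matched. Focus on the period before the press, and compare both conditions with trials shuffled within each pair to estimate what the shared cue contributes. Account for the gap between the two real presses too, since closer movements alone can raise coupling. A live advantage supports a role for interaction, and the prediction argument becomes stronger if coupling also tracks how well people anticipate their partner's timing changes.

If deception isn't possible, announce the replay and accept that engagement may differ. If partners must see each other's hands, replay won't be believable, so have them respond independently to the same cue with individual feedback.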